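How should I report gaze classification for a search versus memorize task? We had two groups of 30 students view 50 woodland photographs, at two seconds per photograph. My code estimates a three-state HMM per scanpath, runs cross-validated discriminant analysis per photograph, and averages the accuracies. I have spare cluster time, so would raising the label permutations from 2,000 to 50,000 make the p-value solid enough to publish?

Spend that time on refitting. More permutations only sharpen the p-value for one particular set of HMMs. Those HMMs depend on their random initialization, and with so few fixations, a different set can land on the other side of 0.05 despite your averaging over photographs.

Wrap your whole script in a loop over at least ten prespecified seeds, holding the state count and ordering rule constant. About 2,000 permutations per seed is enough, provided you move labels between whole students and redo the cross-validation each time.

Look at the permuted accuracies themselves, too. With equal groups they should average about one half, and a much higher figure suggests leakage. Start with just the first principal component, estimate it and the scaling inside the training folds, and don't standardize each task separately.

Then tabulate mean accuracy, median accuracy, empirical chance and p for all the seeds, including the disappointing ones. Mixed significance should be reported as a fragile result. Your toolbox's multiple-restart option may help, but you would need this same loop to find out.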